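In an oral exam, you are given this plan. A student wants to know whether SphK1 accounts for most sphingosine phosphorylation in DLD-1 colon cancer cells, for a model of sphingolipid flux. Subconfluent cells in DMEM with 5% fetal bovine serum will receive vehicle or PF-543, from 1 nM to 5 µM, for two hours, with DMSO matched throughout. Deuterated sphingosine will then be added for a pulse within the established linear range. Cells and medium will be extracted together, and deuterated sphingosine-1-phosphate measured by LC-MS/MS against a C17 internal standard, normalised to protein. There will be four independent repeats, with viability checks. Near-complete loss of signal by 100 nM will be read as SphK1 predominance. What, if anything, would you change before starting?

The inference rests on PF-543 inhibiting SphK1 at low nanomolar concentrations while needing considerably more to inhibit SphK2. The titration spans both ranges, and the conclusion is drawn at 100 nM, so off-target effects at 5 µM would not undermine it.

Serum does more than sustain the cells, since its albumin binds both sphingosine and lipophilic drugs. That could lower the free inhibitor concentration, and the added sphingosine also competes with PF-543 at the enzyme. Both effects would tend to weaken inhibition, making a partial response ambiguous without creating a false near-complete one. Serum also brings its own sphingosine-1-phosphate, but the deuterium label separates that from new product.

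Serum carriers encourage export as well, which would matter if only the cells were collected. Extracting the medium with them takes care of it. DMSO is matched, the C17 standard corrects for recovery, and two hours is unlikely to change protein content much, particularly with viability confirmed.

The inhibitor has further consequences of its own. It can promote SphK1 degradation, but that still removes the intended activity. Endogenous sphingosine may build up and dilute the tracer, although it would have to rise enormously relative to the pulse to mimic near-complete inhibition. Lyase and phosphatases consume the product, but working within the linear range limits that concern.

Finally, the labelled sphingosine is both a tracer and an extra supply of substrate arriving from outside. It may meet the two kinases in different proportions from sphingosine generated internally. That sets the scope of the result, which the flux model should state, but it does not call for a different experiment.

I would start the experiment as written. If the signal is nearly gone by 100 nM, I would conclude that SphK1 accounts for most phosphorylation of supplied sphingosine in these cells under these conditions. I am fairly confident in that reading, and see no flaw serious enough to justify adding knockouts or a second inhibitor beforehand.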